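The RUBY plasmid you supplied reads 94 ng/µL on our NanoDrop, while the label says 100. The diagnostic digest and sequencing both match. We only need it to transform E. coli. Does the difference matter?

No, it doesn't matter. A 6% difference is within ordinary variation between instruments and blanks, and your digest and sequencing confirm that you have the right plasmid.

Dilute a little 1:10 and add 1 µL, about 9 ng, to 50 µL of chemically competent DH5α or similar. Follow your usual heat shock and recovery, then plate on the antibiotic for the backbone's bacterial marker, which may differ from the plant one. Intact plasmid can give crowded plates, so spread a tenfold dilution too.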